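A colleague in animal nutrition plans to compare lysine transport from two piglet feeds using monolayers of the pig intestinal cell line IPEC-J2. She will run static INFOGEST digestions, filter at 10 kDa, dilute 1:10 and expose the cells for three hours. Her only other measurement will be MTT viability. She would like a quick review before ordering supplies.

In Caco-2 cells, this preparation lowers electrical resistance within 2–4 hours, usually despite acceptable MTT, so leaks can masquerade as absorption. Results vary by lab even there, and she should check for the effect in her pig cells. I recommend starting with 3 kDa filtration at 1:10 and verifying lysine recovery. She should divide halfway and final resistance by starting resistance, then by the equivalent medium-only ratios. Some digests can still fail, so she should accept each feed only when both values and viability reach 80% of control.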